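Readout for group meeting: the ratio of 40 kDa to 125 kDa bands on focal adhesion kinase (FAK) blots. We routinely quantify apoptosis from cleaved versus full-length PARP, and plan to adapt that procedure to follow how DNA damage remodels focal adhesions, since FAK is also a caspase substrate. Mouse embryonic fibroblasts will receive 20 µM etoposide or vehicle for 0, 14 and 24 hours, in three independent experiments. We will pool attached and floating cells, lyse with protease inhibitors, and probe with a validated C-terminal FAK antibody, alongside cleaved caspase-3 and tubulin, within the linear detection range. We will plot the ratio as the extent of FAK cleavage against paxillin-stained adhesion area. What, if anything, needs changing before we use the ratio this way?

For this ratio to measure cleavage, I need both bands sampled fairly, measured properly, and related as precursor and product. Pooling floating cells retains the apoptotic population, protease inhibitors limit cutting after lysis, and detection is linear. Unequal transfer could scale the ratio, but should do so similarly across lanes.

That leaves the origin of the 40 kDa band. With PARP, I can reasonably assume the smaller band came from the larger. The FAK gene, however, also produces FRNK, a separate C-terminal protein of about 41–43 kDa, from an internal promoter. A fully validated C-terminal antibody can recognise it, and I would not trust size to separate it from a caspase fragment. Calpain can generate C-terminal fragments in this region too.

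Do the controls settle this? I don't know whether these fibroblasts express FRNK. Vehicle and time zero show the baseline, but cannot exclude a change caused by etoposide. Cleaved caspase-3 shows that caspases are active without showing that they made this band. Even constant FRNK would raise the ratio if full-length FAK fell. Since FRNK itself interferes with FAK at adhesions, I could get a convincing correlation with paxillin area and assign it to the wrong mechanism.

The band therefore needs identifying. Cleavage should leave an N-terminal partner of roughly 80–90 kDa, which FRNK expression cannot produce, and caspase inhibition should prevent its appearance.

I would hold off labelling the ratio as cleavage and make two additions: probe the same lysates with an N-terminal FAK antibody, and include etoposide plus a pan-caspase inhibitor such as Q-VD-OPh. If the 40 kDa increase tracks the N-terminal fragment and both are blocked, I can use that increase as a cleavage index for the pooled culture. Otherwise, I would present it as an unassigned C-terminal FAK species.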